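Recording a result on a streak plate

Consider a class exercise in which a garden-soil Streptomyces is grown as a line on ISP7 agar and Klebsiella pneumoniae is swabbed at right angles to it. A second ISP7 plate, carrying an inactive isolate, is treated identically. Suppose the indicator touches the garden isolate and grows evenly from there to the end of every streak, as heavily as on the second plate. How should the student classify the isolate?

The ordinary negative reading applies. Growth at a producer's edge misleads when the streak is thin or bare farther out, as happens with K. pneumoniae and some Streptomyces on ISP7. In this exercise, growth equals the control at every distance, so there is no inhibited stretch for a gap measurement to overlook. The zero at the edge fairly represents the whole streak. The student should record a gap of 0 mm and classify the isolate as inactive against this indicator under these conditions.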